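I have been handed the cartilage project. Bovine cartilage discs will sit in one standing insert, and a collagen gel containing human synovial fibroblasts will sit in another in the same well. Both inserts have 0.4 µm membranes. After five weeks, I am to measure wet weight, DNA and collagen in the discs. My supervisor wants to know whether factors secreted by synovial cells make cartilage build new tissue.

What would a heavier disc mean? It could have grown, or it could have acquired a coat of fibroblasts. Cells from a collagen gel can reach a neighboring insert in about three weeks and lay down matrix there, raising all three of my readouts. The route is unknown, but these inserts share a floor, so I cannot rely on pore size. The evidence is only qualitative and labs' results are mixed, so I need to check whether it happens in our plates.

Above all, I must be able to tell whose cells are on the disc. Spindle shape and collagen I won't do, since cartilage outgrowth can show both, and a dye would dilute. Fortunately, the species differ. I'll order a human-specific nuclear antibody, with synovial gel as the positive control and unexposed discs as the negative.

At setup, I'll include discs beside cell-free gels, plus synovial gels beside empty inserts. Cells in an empty insert would prove crossover. A clean one wouldn't clear my other wells, because cartilage might attract cells.

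Every week I'll inspect floors, insert walls and discs, noting whether growth starts before any cells arrive. If the membranes image badly, I'll fix spare wells at weeks two and three.

At harvest, I'll photograph each disc before lifting or rinsing it, then stain both membrane faces and the floor for nuclei. Part of every disc, with its surface layer intact, gets the human stain before I interpret any totals.

I'll report the fraction of wells with crossover and the effect with and without them. If cells do cross, I'll try hanging inserts or fresh plates at each feeding, then recheck.

Separate discs will get filtered conditioned medium. Growth there would support secreted factors, though failure could mean unstable factors or a need for two-way signaling. Unless I verify separation, any gain gets written up as a co-culture effect with contact not excluded.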